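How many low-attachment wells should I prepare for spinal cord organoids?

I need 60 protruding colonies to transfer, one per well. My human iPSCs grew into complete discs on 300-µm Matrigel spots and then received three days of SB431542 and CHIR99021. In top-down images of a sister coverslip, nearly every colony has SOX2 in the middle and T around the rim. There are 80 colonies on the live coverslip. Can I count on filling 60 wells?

Probably not. You are estimating the supply from markers, but confinement usually gives that SOX2/T arrangement even in colonies that never protrude. Because your discs were complete before treatment, expect mostly domes.

Take confocal stacks of the sister coverslip and view them from the side. Count colonies with a localized projection rising from a flat base, excluding mounds that stretch from rim to rim. Multiply the protruding fraction by 80 to estimate how many wells you can fill.

If that falls short, seed fresh aggregates and treat them sooner. Feed the following morning, check in the afternoon, and begin while most spots are half covered or more but still have exposed Matrigel. Spots that are already full call for a lighter seeding. Use 10 µM SB431542 plus 3 µM CHIR99021, renewed daily for three days. Most colonies should then protrude.

After confirming their shape, lift them gently without enzymes and grow them singly in 20 ng/mL bFGF for six days. You could keep the current domes as a separate group, since it is not established that they cannot make organoids.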